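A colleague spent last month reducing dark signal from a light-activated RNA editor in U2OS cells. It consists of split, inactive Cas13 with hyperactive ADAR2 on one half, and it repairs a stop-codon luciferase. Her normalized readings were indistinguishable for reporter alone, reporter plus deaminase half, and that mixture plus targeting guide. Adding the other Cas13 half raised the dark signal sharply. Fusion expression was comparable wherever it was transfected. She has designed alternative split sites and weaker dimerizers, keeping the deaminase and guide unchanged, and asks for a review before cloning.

Her plan is sound. Changing the split site would disappoint if the background came from abundant hyperactive deaminase editing the reporter on its own, which can happen in these editors and calls for comparing deaminase variants. In that situation, however, the deaminase half raises the signal without any partner or guide. Hers stays at baseline, even with the targeting guide present. The leak requires both halves, which points to reassembly in darkness.

She should clone the panel as designed and run each pair in light and darkness, with the present editor as a reference. She should keep fusion expression matched and normalize to the control luciferase, so that a poorly expressed construct is not mistaken for a tight one. For each pair, subtracting the signal of the deaminase half plus guide from the complete dark signal gives an approximate measure of reassembly. The best candidate has the highest light/dark ratio while retaining enough induced editing. Sequencing RT-PCR products from lit and unlit cells will confirm that the improvement holds at the RNA level.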